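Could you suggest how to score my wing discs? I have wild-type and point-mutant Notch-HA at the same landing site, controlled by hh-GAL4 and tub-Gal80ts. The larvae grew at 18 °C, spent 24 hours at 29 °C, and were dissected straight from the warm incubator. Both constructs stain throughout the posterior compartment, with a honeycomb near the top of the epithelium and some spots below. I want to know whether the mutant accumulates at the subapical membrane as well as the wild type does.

Compare the subapical signal between genotypes using identical staining and imaging settings, with each disc as one observation. An ordinary measurement across the compartment suits these samples.

Extra care is needed when Gal80ts has been inactivated for only about two hours. Notch can then appear in scattered single cells, still in perinuclear endoplasmic reticulum, and an apical image may wrongly look empty. Your larvae were warm for 24 hours. That is ample for expression to fill the domain and for the honeycomb to form, so you can proceed as usual.

1. Stain both genotypes in the same session for HA and a junctional marker such as E-cadherin. Use larvae of matching developmental stage.
2. Set the confocal on the brightest sample so that nothing saturates, and keep those settings throughout.
3. Collect stacks through the epithelium in the same part of each wing pouch, including both anterior and posterior tissue.
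4. Use the junctional channel to select a subapical slab of fixed thickness and to draw a mask of cell outlines. Do not draw the mask from HA, since that would favour bright membranes.
5. Measure mean HA intensity within the posterior mask, and subtract the mean from an equivalent anterior mask.
6. Measure background-corrected HA through the full depth of the same posterior area. Divide the summed junctional signal by this total to help distinguish altered distribution from lower abundance.
7. Plot both measures for each disc, using several larvae from independent crosses, and compare genotypes with confidence intervals. If the deeper spots matter, identify them with Calnexin, Rab5 and Rab7.

Similar values would support similar accumulation at the membrane after a day of expression. A lower junctional share would indicate altered distribution, although it would not tell you whether delivery or removal had changed. Your existing induction is appropriate for the question you asked.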